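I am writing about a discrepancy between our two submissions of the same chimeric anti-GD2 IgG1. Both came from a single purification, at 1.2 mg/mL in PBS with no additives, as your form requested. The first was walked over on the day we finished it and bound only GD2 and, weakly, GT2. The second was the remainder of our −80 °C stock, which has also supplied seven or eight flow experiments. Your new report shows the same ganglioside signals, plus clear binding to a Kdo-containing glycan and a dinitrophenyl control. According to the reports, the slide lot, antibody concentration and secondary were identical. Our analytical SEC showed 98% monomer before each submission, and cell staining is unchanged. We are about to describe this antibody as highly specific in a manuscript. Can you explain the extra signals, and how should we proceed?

The most likely explanation is that part of your stock became polyreactive through repeated freezing and thawing without a stabilizer, assuming the same tube was thawed for those flow experiments. The first report is probably the better description of your antibody, but I would confirm that before submitting.

PBS without additives offers no protection during freezing, and its pH can fall substantially as it freezes, so our form should make an exception for frozen samples. Dinitrophenyl and Kdo spots are both prone to binding freeze-damaged IgG, and their appearance together, with the ganglioside signals unchanged, suggests a small damaged fraction among otherwise normal antibody. Your other results are compatible with this, because SEC can miss altered monomer and trace aggregates, while cell staining mainly reports on the intact majority.

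Contamination during repeated handling is less likely, and a fault in our second assay is less likely still. One side-by-side run, at the original concentration and a tenfold dilution, should distinguish these:

- Send a fresh, never-frozen preparation, shipped cold. It should reproduce the first report. An untouched original aliquot is a useful shortcut if you have one, although if it was frozen in plain PBS, only a clean result is conclusive.
- Put part of that preparation through about eight freeze-thaw cycles in plain PBS. If it gains the extra signals, the cause is established.
- Include any remaining second submission, before and after ten minutes at 16,000 g. Loss of the signals would implicate particles. If they vanish without spinning, the earlier assay is suspect.
- Ask for a secondary-only control on the same slide.

If fresh antibody also binds Kdo and dinitrophenyl, repeat after preparative SEC, and report the reactivity if it persists on titration.

Otherwise, I would describe the antibody as highly selective for GD2 among the glycans tested, with weak binding to GT2. State the concentration and sample handling, and briefly mention the change after storage. Your flow results probably stand, although repeating a key experiment with fresh material and a GD2-negative line would be prudent.

For future batches, measure the concentration, keep a sterile working stock at 4 °C and freeze the rest at −80 °C as single-use aliquots in 0.2 M trehalose (one volume of 1 M to four of antibody, correcting for the dilution). You can use 1% BSA instead, but it interferes with absorbance readings, SEC and labeling. Either limits freezing damage, but neither should be expected to repair your current stock.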